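Read hastily, an ATG2A mutant's failure to rescue cells proves that its lipid transfer is essential. However, this protein also holds membranes together, and limited evidence suggests that some transfer mutants do that poorly too.

Similarly, influenza polymerase carrying PB2 F363A cannot bind RNA caps and moves unusually fast in the nucleus, probably in part because it also loses hold of a host enzyme. In each case, an unplanned second defect inflates the importance of the first.

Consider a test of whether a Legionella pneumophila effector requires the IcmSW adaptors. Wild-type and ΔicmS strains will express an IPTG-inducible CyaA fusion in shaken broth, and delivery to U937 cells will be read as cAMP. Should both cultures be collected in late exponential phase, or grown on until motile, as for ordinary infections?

Here too, one alteration is expected to spare everything else, although connected parts seldom fail separately. The counterpart of membrane tethering, or of the host contact, is the stability of DotL, the coupling protein of the Dot/Icm exporter. Without IcmS it is degraded as cells enter stationary phase, and even adaptor-independent effectors begin to look dependent. Matching the cultures cannot help, because the wild type keeps its DotL.

Whereas the polymerase problem calls for another mutant, this one can be avoided by timing. Choose late exponential phase, when Dot/Icm is already functional. Start induction in early exponential phase, allow about 2.5 hours, and collect while density is rising and a blot shows equal DotL in both strains. Run RalF, which should be exported normally by the mutant, and the adaptor-dependent SdeA, which should be severely impaired.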